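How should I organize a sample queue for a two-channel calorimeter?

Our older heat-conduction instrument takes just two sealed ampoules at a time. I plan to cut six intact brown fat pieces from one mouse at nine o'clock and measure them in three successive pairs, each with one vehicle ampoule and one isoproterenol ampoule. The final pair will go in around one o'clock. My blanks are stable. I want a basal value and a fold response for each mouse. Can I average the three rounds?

Basal heat from intact fat reflects how the tissue spent its wait, whichever calorimeter records it. Queue your pieces on ice and later rounds may lose about half their baseline, even with BIOPS and subsequent rewarming. Isoproterenol-stimulated output survives, so those pieces would look especially responsive while biasing your average.

Instead, put every waiting piece immediately into 37 °C high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin. Mouse brown and inguinal fat keep their basal output there, as far as can be detected, for up to six hours. Your four-hour queue fits.

Weigh each piece, match the total volume of tissue plus medium across ampoules, and add agonist just before sealing. Allow about 45 minutes to equilibrate, or longer if your instrument requires it. Subtract blanks and compare heat per gram over the same window after sealing, before the cumulative curves flatten.

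The evidence is too thin to exclude small losses. Before averaging, calculate the last-to-first ratio of basal output across mice, with its confidence interval, and check that it excludes a decline you would care about.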